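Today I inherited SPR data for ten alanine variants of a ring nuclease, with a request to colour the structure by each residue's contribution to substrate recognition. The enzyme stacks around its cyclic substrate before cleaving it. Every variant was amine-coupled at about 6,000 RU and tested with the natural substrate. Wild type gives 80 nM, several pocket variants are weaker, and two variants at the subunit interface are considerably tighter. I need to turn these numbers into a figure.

First I need to remeasure with a non-cleavable analogue, anchored to wild type on sparse surfaces. At 6,000 RU, adjacent subunits may assemble and cut the substrate, so each fitted KD is roughly (koff + f × kcat)/kon, with f the share of bound ligand in active stacks. Wild type could look tens of times too weak. Those tighter interface variants may simply cut less, and I would be colouring catalysis as recognition.

Once HPLC confirms that the analogue is stable, I will couple wild type at six twofold dilutions starting from 1 µM and run both ligands. I am looking for the natural substrate's KD to fall and settle near a constant analogue value. I need that check because the effect is not established across many enzymes. If the analogue drifts too, I will examine mass transport and avidity.

Then I can measure every variant with the analogue and colour by ΔΔG = RT ln(KD,variant/KD,wild type), noting the modified ligand in the legend. Even variants that look monomeric by light scattering get this treatment, since they might assemble briefly and cleave.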